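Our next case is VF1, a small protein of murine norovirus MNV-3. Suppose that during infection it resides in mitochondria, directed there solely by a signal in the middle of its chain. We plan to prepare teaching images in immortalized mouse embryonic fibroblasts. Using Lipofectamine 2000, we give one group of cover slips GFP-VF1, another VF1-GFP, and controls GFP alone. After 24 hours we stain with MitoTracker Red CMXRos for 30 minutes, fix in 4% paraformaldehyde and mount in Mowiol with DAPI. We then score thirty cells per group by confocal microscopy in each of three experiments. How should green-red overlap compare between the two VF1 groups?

We first ask whether the position of GFP could interfere with targeting. Many mitochondrial proteins use an N-terminal presequence, which usually stops working when GFP is placed in front of it. Others use a C-terminal membrane anchor, which GFP placed behind it can disrupt. If VF1 relied on either, we would expect our two fusions to behave differently.

Here, however, the only signal lies in the middle of the chain and needs no free end. Both constructs leave it intact, and we have no particular reason to think that either will bury it. Both should therefore reach mitochondria, whose CMXRos staining survives paraformaldehyde fixation. Brightness will vary with expression from cell to cell, but the pattern should be consistent. GFP alone gives us the contrast, spreading through the cytoplasm and nucleus without concentrating on the red structures.

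We therefore expect similarly strong green-red overlap for GFP-VF1 and VF1-GFP, with green tracing the mitochondrial network in both groups and overlap well above that of the GFP control.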